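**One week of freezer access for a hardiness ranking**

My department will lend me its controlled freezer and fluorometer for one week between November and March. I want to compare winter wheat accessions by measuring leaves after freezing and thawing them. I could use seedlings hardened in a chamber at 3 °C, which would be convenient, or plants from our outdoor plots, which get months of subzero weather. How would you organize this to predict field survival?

**Best answer**

Use undamaged outdoor leaves in late winter, after weeks of freezing weather and before new growth. Wheat that has only just hardened tends to give rankings weakly related to survival. Chamber hardening above zero appears to share that weakness, although the evidence there is thin.

Bag ten leaves per accession with ice. Take them from 0 to −18 °C in darkness, hold for four hours, and bring them to 2 °C, always at 1.5 °C per hour. Measure the fast fluorescence rise after half an hour in the dark at room temperature.

Export trapping (TRo/CS), electron transport (ETo/CS) and both reaction-center densities (RC/CSo and RC/CSm). Larger values indicate greater hardiness.

That same day, plot each against dissipation, DIo/CS = Fo − TRo/CS, with one point per accession. All four plots should slope downward. An upward slope suggests the plants were insufficiently acclimated, in which case you should ask for a later slot. Passing is no guarantee, so check your favorites with a regrowth test on whole plants.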